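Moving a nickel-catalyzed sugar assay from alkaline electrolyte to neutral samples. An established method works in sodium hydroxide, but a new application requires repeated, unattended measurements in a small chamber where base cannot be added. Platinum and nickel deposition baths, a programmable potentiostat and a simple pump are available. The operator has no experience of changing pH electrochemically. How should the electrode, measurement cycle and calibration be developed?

Use platinum to generate hydroxide with a cathodic pulse, then measure on neighboring nickel before that local alkalinity fades. Treat these settings, versus Ag/AgCl, as starting points.

- Plate rough platinum, then a sparse nickel deposit that leaves platinum exposed. Compare loadings around 5, 20 and 50 mC/cm². Condition in 0.1 M NaOH, confirm the sugar response, and rinse.
- In sugar-free sample matrix, apply −1.0 V for 5 s, then immediately sweep to +0.8 V at 0.5 to 1 V/s. A nickel oxidation peak near +0.5 to +0.7 V indicates sufficient alkalinity. If it is absent, try up to −1.3 V or 20 s, stopping short of bubbles.
- For each reading, refill, stop the pump, pulse and measure, hold at −0.2 V for 60 s, then flush and rest at open circuit. Flow removes the hydroxide. Place the counter electrode downstream, since it makes acid.
- The hold limits fouling, probably by releasing gluconate from oxidized nickel. The strong pulse does not replace it, and 0 to +0.2 V can make fouling worse. Tune it for least drift on repeats of your highest standard, especially for sugars other than glucose.
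- Calibrate with a blank and five standards at the sample's temperature and buffer capacity, because buffer consumes hydroxide. Check interferents such as ascorbate and other sugars against an independent assay.

Before running unattended, test a full-length sequence with a check standard every five to ten readings, logging cathodic charge to catch deterioration. Add blank cycles if drift exceeds 5%. If strong buffering defeats the pulse, pump aliquots to an external cell and add NaOH there.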